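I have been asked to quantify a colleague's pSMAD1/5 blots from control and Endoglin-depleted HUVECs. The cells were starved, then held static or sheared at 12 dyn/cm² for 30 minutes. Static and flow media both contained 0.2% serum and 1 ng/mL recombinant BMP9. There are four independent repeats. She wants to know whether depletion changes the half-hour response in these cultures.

These bands come from ligand activating ALK1, helped by flow. Endoglin can look misleadingly essential when a trace of serum is the only ligand source, since 0.2% provides just 1–30 pg/mL BMP9. Her medium, though, contains an added 1,000 pg/mL, about twenty times the half-maximal concentration and within the circulating range. Ligand is plentiful, and her question stops at half an hour, so the design stands. I will normalize pSMAD1/5 to total SMAD1, compare flow induction between depleted and control cells across repeats, and report the result at face value.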